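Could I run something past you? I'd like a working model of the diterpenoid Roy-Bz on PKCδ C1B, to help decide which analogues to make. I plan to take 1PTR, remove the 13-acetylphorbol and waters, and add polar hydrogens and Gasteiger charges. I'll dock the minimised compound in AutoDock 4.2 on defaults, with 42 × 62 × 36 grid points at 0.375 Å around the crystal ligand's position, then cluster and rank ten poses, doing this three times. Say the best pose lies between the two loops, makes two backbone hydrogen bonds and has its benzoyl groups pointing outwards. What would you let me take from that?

My first question is whether the software could have manufactured this pose. Your box is about 16 × 23 × 14 Å, which covers the phorbol groove and should accommodate Roy-Bz, although it may clip some extended orientations. With a fused core and a modest number of rotatable bonds, the search is manageable, and 1PTR already has its loops in a ligand-bound arrangement. Gross misplacement therefore seems unlikely if the three runs converge away from the box edges. Redocking 13-acetylphorbol to within about 2 Å would be a cheap check. Still, you centred the search on that groove, so finding the compound there is no independent evidence of binding.

I'm less sure of the exact orientation. Roy-Bz has several carbonyl acceptors, and AutoDock's error of roughly 2–3 kcal/mol could easily exceed the gap between clusters. Two backbone hydrogen bonds are reasonable for this site, where phorbol contacts Thr242, Leu251 and Gly253, but I'd keep any close runner-up as an alternative.

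Then I think about what outwards means. The tips of these loops insert into the membrane, and a bound ligand completes their hydrophobic surface. Exposed benzoyl groups fit that picture well, but they would probably be contacting lipid that your calculation omits. I wouldn't treat them as dispensable or as free positions for solubilising groups.

So I'd let you take the working model you wanted: Roy-Bz can plausibly occupy the phorbol site, anchored by two polar contacts, with its benzoyls facing the membrane. It doesn't establish affinity, activation or isoform selectivity. I'd use it to choose analogues that alter each proposed hydrogen-bonding group, which should weaken binding, and others that vary each benzoyl at similar lipophilicity, which should be better tolerated. Phorbol ester displacement in the presence of phosphatidylserine would then test those predictions.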